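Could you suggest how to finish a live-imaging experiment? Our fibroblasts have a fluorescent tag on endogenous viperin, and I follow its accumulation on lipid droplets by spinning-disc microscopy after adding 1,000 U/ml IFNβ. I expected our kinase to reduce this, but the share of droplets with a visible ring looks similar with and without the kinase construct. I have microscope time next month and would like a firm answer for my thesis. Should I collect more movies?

Spend that time on weaker induction and on measuring ring brightness. Your IFNβ dose may produce so much viperin that a limited pool of kinase makes little difference. A ring also stays visible after losing much of its protein. More movies of the same kind would retain both blind spots.

1. Build a dose curve in control cells with 0, 0.1, 0.3, 1, 3, 10, 30, 200 and 1,000 U/ml. At one fixed time, measure total viperin and droplet-associated signal.
2. Pick the weakest dose giving dependable droplet signal, plus one or two where it is still climbing. This choice matters most. Retain 1,000 U/ml as a reference.
3. At each dose, image active kinase, kinase-dead and empty-vector cells. Verify similar viperin expression, since lower production would also dim the rings.
4. Select droplets using a lipid dye with the viperin channel hidden. Begin with 20–40 per condition in each independent experiment. Hold laser power and exposure constant, avoid saturated pixels, and subtract local background from each rim. Plot all intensities beside the ring counts.
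5. Compute 1 − (mean rim intensity with active kinase / mean control rim intensity) separately for every dose and experiment. Derive confidence intervals from the independent repeats.
6. Test viperin phosphorylation directly, validating any phosphospecific antibody in knockout cells. Modification may be detectable where recruitment appears normal. If you have a known partial inhibitor of recruitment, check that your imaging detects its effect.

Dimming that needs catalytic activity and disappears as IFNβ rises would suggest that your original conditions concealed the effect. Equal intensities throughout the responsive range would give you a defensible negative chapter.

Support for this approach comes from limited work on a different protein, and target excess is an unproven explanation. Let your own curve determine the doses.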